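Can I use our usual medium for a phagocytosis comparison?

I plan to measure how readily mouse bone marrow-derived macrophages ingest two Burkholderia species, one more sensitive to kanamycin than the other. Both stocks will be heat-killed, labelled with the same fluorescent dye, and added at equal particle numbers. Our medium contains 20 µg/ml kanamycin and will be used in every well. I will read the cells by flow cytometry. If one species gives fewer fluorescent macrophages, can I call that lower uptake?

**Best answer:** Both species will be dead before they meet the macrophages, so their kanamycin sensitivities give you no reason to change medium.

The concern with that dose applies to live bacteria. Left on these macrophages for seven hours, it lowers the colony counts of two related Burkholderia species and makes the more sensitive one look worse at surviving, although they multiply similarly in its absence. That is why survival comparisons should continue without antibiotic after a short kill step. A drug cannot create a survival difference between particles that are already dead.

Use a standard phagocytosis procedure.

1. Confirm heat killing by your lab's usual sterility check.
2. Label both stocks, wash away free dye, disperse clumps, and count the particles.
3. Measure the fluorescence of each stock alone, since a dimmer preparation can resemble lower uptake.
4. Add equal numbers of particles per macrophage in your usual medium, and incubate both sets for the same time.
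5. Include macrophages without particles to set the background, and wells held on ice to estimate binding without ingestion.
6. Stop uptake with cold washes. Quench outside fluorescence if your dye permits, or counterstain external particles so that you can distinguish them.
7. Gate on single, live macrophages. Record the percentage with internal fluorescence and their signal intensity, allowing for the brightness of each stock.
8. Repeat with independent macrophage preparations.

There is no need for an extra set of drug-free wells or for supernatant plates to track regrowth, because neither stock can multiply. If fewer cells contain one species once brightness and surface binding are accounted for, report lower uptake of that heat-killed preparation. Keep your usual medium and book the cytometer.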